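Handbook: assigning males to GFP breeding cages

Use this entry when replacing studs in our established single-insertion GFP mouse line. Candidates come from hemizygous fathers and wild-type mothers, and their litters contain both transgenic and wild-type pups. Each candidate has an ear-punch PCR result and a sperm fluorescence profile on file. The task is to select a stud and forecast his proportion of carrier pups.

1. Choose a healthy male with a positive ear-punch PCR and valid controls. Sibling cells confound this test in marmosets, whose fetuses share a circulation. Mouse littermates do not, so the punch gives his own genotype and needs no blood-cell depletion or confirmatory sperm PCR.
2. Pair him with a wild-type female and expect half the pups to be carriers, because he has one hemizygous insertion.
3. Keep that forecast even if nearly all his sperm fluoresce, because spermatids share protein through cytoplasmic bridges.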